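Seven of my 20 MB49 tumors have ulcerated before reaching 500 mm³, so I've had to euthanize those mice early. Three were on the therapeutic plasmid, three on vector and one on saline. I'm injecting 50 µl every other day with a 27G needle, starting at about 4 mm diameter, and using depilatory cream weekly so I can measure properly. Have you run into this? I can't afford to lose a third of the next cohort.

MB49 is known to ulcerate, and losses in all three arms point to the model plus handling. Repeated 50 µl injections are the likeliest aggravator, since a 4 mm tumor is only about 32 mm³. Depilatory cream and shallow implantation come next.

I'd start at 5 to 6 mm and give the same DNA dose in 20 µl, slowly through a 30G insulin syringe, twice weekly if expression allows. Enter through healthy neighboring skin and rotate sites. Replace cream with clippers, and implant fully subcutaneously.

Ulcers at puncture sites implicate injections, diffuse redness suggests cream, and early skin tethering suggests shallow implantation.

Pilot this in five mice. If ulceration persists, use an earlier fixed-day endpoint, increase group sizes and agree on ulcer scoring with your vet.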